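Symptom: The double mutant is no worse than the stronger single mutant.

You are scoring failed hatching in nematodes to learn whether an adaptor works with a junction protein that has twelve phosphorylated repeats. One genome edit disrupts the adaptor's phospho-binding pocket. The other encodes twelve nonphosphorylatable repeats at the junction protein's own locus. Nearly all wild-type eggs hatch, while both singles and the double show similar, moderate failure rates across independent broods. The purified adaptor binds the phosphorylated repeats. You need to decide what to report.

Likely cause: The two edits interrupt the same pathway.

What to rule out: Interactions involving repeat proteins can mislead when the substituted array is shorter than the natural one. Lost repeats act as an extra mutation and can produce strong synergy within a single pathway, even if the shortened control seems healthy. Here the edited protein retains all twelve repeats, so this concern does not apply.

Action: Carry out the standard four-genotype analysis. Calculate the unhatched fraction per brood, and estimate the single-mutant means, a and b. With negligible wild-type failure, independent defects predict a + b − ab in the double, whereas epistasis predicts roughly max(a, b). Estimate uncertainty from variation among broods, because eggs from one mother are not independent replicates.

If the double agrees with the stronger single and falls clearly below independence, report epistasis. Together with the binding result, this supports a shared pathway in which the adaptor recognizes the phosphorylated repeats. If the interval includes both expectations, score more broods before choosing between them.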